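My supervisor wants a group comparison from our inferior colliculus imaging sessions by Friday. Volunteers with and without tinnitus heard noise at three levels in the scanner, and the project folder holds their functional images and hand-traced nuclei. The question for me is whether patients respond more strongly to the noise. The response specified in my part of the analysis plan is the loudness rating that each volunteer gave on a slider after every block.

Seeing tinnitus and traced colliculi together makes me ask where my numbers come from. When the outcome is fMRI amplitude averaged over a tiny nucleus's most active voxels, the boundary helps determine the value, and it can move patients more than controls. For that outcome I would try a template alongside the tracings and vary voxel selection separately before trusting an increase.

My outcome is a slider position. It was logged without reference to any image, and it would be identical under every possible mask. A second set of outlines would tell me nothing about it, so the ordinary analysis is the right one.

I will average each volunteer's ratings at each noise level, check for missing responses and pile-ups at the ends of the scale, and fit the planned repeated-measures model with group, level and their interaction. My summary will give the group means and their differences with confidence intervals, described as differences in rated loudness. I can start from the response logs this afternoon.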